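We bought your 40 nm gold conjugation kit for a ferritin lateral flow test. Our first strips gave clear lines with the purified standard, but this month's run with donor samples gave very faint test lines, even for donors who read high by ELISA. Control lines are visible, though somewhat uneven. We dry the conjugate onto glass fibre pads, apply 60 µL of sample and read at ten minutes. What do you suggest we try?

The likeliest cause is the donor sample matrix, which can slow flow and interfere with binding, so first try diluting samples 1:5 in PBS containing 1% BSA and 0.1 to 0.5% Tween 20. The uneven controls also suggest poor conjugate release, possibly from pads that have taken up moisture.

To separate these, use your current strips to run fresh standard in buffer, the same amount spiked into low-ferritin serum, and a high donor neat, 1:5, 1:20 and 1:100.

1. If the standard works in buffer but not serum, it is the matrix. Use the smallest dilution that restores the line, or apply 10 to 20 µL of sample followed by 60 µL of running buffer. Check at 15 and 20 minutes too, as serum runs more slowly. Whole blood needs a separation pad.

2. If the buffer standard is now faint too, suspect the pads, especially if they stay red after running or have turned purple. Dry fresh conjugate in low-salt buffer with 5 to 10% sucrose or trehalose, 1% BSA and 0.1% Tween 20 for two hours at 37°C, then seal in foil with desiccant. Check for about 2 mm of even overlap with the membrane. If fresh liquid conjugate also fails, stripe new capture antibody.

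3. If the spike works and the donor line is strongest at high dilution, excess ferritin is saturating both antibodies. This hook effect mainly affects very high samples, and routine dilution or more conjugate should correct it.

4. If the spike works but donors stay faint at every dilution, your antibodies may favour the standard. Serum ferritin is mostly light chain, so choose a pair validated on human serum.

Once the lines return, calibrate in serum against your ELISA values, since buffer standards can overstate sensitivity. If they remain weak, send us strip photographs, the kit lot number, antibody details and donor concentrations so we can review the conjugation with you.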